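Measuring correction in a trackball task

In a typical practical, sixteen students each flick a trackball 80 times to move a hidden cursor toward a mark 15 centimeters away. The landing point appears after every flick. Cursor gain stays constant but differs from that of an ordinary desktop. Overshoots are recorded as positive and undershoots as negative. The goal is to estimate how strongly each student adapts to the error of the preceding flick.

The adaptation rate is −b1 in e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. The crucial decision is which flicks to include. A student still learning the gain makes a run of large errors in one direction. These dominate a fit to all 80 flicks and lower the rate, which then depends on how poor the first guess was.

Locate the steady state separately for every student. Fit an intercept-only regression with bisquare weights to flicks 71–80, and calculate the 95% confidence interval's width as 2·t(0.975, n−1)·SE, for n flicks. Repeat for 70–80, 69–80, and onward to 1–80. Select the narrowest, since settled flicks usually add precision while learning flicks erode it. Fit the rate equation robustly within that range, and report the rate, its interval, and the flicks used.

Support for this selection comes chiefly from simulation. Verify that the chosen errors hover around zero without drift, and distrust very short ranges. Because independent noise alone yields a rate near one, read the result as an index and compare it with shuffled errors from the same range.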